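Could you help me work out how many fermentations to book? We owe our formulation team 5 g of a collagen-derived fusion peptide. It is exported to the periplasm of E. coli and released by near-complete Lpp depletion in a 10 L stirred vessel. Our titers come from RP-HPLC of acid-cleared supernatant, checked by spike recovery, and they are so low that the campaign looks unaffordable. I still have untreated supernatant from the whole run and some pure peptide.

Released peptide is not necessarily free peptide. With Lpp this depleted, reactor cultures shed outer membrane vesicles that probably shield it from acid extraction, and HPLC can read almost zero despite substantial production. Spike recovery only tests free material, and even correct plate results would not validate reactor samples. Hold the booking until you have done the following.

1. Thaw your untreated supernatants. In future runs, keep some at each time point after simply pelleting the cells. Do not filter, ultracentrifuge or acid-precipitate them, as vesicles could be lost.

2. Heat aliquots in SDS sample buffer. Separate several dilutions on 10–20% Tricine gels, each carrying a series of pure peptide amounts and a preinduction sample for host background.

3. After Coomassie staining, read only full-length product, using lanes inside the linear calibration range.

4. Calculate supernatant g/L as band micrograms per microliter of original supernatant loaded. Multiply by the liquid volume fraction and the broth volume in liters to obtain grams per run.

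5. Assay matching early, middle and late samples by HPLC. Keep HPLC only if all agree within replicate error. Where a distinct band has little corresponding peak, use the gel figure, with mass spectrometry or an immunoblot to settle uncertain identity.

6. If they disagree, compare supernatant OmpA with a control lacking knockdown and measure extracellular DNA. More OmpA without much lysis suggests vesicles, and electron microscopy can confirm them.

7. Purify a small portion and determine recovery against the gel titer, since enclosed peptide may not be recoverable. Divide 5 g by the product of grams per run and fractional recovery, then round up, allowing for densitometry's lower precision.

Recheck against the gel after changing scale, medium, depletion or extraction. Even urea may leave vesicles closed. The enclosure explanation is inferred from a single peptide and host, so base the booking on your own paired measurements.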